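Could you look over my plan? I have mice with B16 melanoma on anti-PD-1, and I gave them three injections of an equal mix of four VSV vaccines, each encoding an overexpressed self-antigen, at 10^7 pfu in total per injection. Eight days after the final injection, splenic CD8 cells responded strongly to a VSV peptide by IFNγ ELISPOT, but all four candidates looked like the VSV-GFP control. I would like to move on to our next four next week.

Each antigen got only a quarter of the dose, and you sampled on the antiviral timetable. CD8 responses to VSV-encoded self-antigens can keep growing while antiviral cells contract, so a candidate that is invisible now may be positive three weeks later.

Keep all four for now. Decide on a cohort harvested about 30 days after the final injection, against VSV-GFP mice matched for total dose, anti-PD-1 and harvest date. Retest any negatives singly at 10^7 pfu, also late. Evidence for this timing is limited, so sample later still if counts are borderline but climbing.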